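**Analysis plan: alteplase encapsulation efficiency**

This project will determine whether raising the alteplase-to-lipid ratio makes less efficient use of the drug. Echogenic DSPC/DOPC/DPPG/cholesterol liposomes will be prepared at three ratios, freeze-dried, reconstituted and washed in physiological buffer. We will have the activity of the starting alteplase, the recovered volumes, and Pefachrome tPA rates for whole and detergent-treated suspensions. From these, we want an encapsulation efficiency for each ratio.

**Endpoint.** Efficiency will be based on alteplase that escapes inhibition by PAI-1. This pool hydrolyzes Pefachrome even while the liposomes are whole, so treating the whole-suspension rate as unencapsulated drug would understate loading. We will describe it as shielded, since it could be in bilayers or aggregates as well as the lumen.

**Measurements.** Liposomes and matched free alteplase will be adjusted to 3–5 µM enzyme in fibrin-free 20 mM HEPES, 130 mM NaCl, pH 7.4. Each will supply four tubes of equal final volume.

- Tube A will receive only buffer.
- Tube B will receive a twofold molar excess of PAI-1.
- Tube C will receive Triton X-100 to 0.5%.
- Tube D will receive Triton first and PAI-1 second.

After five minutes at room temperature per reagent, samples will be diluted 40-fold and then serially in buffer containing 1 mg/mL BSA. We will add 100 µL to 100 µL of 2 mM Pefachrome tPA and fit initial slopes at 405 nm.

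**Acceptance.** A run will pass when PAI-1 nearly abolishes the activity of both free alteplase and tube D. Otherwise, it will be repeated with inhibition or lysis corrected. Persistent activity in liposome tube B is the intended signal, and is expected to be roughly 35–40% of A after washing.

**Calculation.** Since laboratories disagree on how much activity lysis uncovers, we will test this at each loading ratio. Corrected C will be C divided by free alteplase's C/A. The shielded fraction will be B/A unless corrected C is clearly above A, in which case our first choice will be the still unvalidated expression 1 − (A − B)/corrected C. Background will be tabulated as 100 × D/C.

**Decision.** Total recovered activity will come from corrected C, scaled for dilution and volume. We will compare the loading ratios on 100 × shielded fraction × recovered activity/input activity.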